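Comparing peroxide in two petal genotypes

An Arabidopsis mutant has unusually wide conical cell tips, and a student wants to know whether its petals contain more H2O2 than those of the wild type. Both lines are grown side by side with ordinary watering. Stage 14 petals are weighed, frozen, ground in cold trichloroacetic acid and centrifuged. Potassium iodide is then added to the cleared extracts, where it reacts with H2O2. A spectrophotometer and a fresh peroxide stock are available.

Iodide complicates interpretation when living tissue develops in its presence for days. Under those conditions, petals can gain superoxide signal while losing H2O2, so a phenotype cannot be assigned to peroxide loss alone. Laboratories differ on that response, and anyone dosing buds should check it by staining for both species.

Here, iodide first meets the sample after acid extraction. The cells took their shape without it, and no living tissue remains to respond. It is simply a detection reagent, which peroxide oxidizes to give light-absorbing triiodide. The ordinary assay is appropriate, and no superoxide stain is needed.

1. Keep the extracts on ice and assay them promptly. Use several independent petal pools per genotype, with the same ratio of tissue to acid.
2. Prepare a series of H2O2 standards, including a zero, in the extraction solution, typically 0.1% trichloroacetic acid.
3. For each reaction, combine 0.5 mL of extract or standard, 0.5 mL of 10 mM potassium phosphate at pH 7.0 and 1 mL of fresh 1 M potassium iodide.
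4. Make a blank for each extract with water replacing the iodide, to account for the extract's own color.
5. Incubate all tubes in darkness for the same time, such as one hour, and read absorbance at 390 nm.
6. Subtract the blanks and convert the readings to concentrations using the standard curve. Dilute and repeat any sample beyond its linear range.
7. Spike a portion of each genotype's extract with a known amount of peroxide to confirm that recovery is comparable.
8. Multiply concentration by total extract volume and any dilution factor, then divide by fresh mass.

Compare the genotypes using independent pools as replicates. A higher value in the mutant indicates more extractable peroxide. Whether that difference causes the wider tips is a question for a separate experiment.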